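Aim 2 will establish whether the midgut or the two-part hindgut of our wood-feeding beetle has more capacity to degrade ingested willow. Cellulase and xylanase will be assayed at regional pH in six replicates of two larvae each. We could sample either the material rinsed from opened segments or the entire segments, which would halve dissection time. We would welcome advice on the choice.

Review: Your second option samples more territory than your question covers. Once neighbouring compartments are mixed, activity from either is attributed to the one you had in mind. A similar error affects work on protein escape into the cytosol, where tiny vesicles survive a moderate spin in the supernatant, and protein still enclosed in them is scored as having escaped.

For you, the relevant compartment is the lumen, and the stowaways are wall enzymes that probably have no access to the willow. The error needn't cancel between regions. In one beetle, some 80% of midgut activity is tissue-associated, whereas hindgut activity lies mainly in the contents. That evidence is narrow, but entire segments could lead you to name the midgut when the hindgut offers the wood more enzyme.

Please spend the time and assay contents separately from walls. Open each segment and the midgut's peritrophic membrane in roughly 100 µL of cold buffer, and avoid scraping. Disrupt the separated fractions, spin at 20,000 × g for ten minutes, and assay the supernatants plus detergent extracts of the pellets. Compare midgut contents with summed hindgut contents within each replicate, and list the walls separately.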